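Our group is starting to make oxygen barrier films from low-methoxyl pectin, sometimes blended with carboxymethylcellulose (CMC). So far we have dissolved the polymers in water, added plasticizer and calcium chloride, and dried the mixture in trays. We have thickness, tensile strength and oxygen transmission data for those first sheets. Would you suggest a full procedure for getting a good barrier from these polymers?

The most useful change is to supply the calcium as propionate or, failing that, acetate. Crosslinks form at ionized carboxyl groups, whose fraction is approximately 1/(1 + 10^(pKa − pH)). Pectin's pKa is about 3.5, and chloride lowers the mixture to about that pH, leaving half uncharged. Acetate and propionate raise it to about 4.4 and 4.8, ionizing roughly nine tenths or more. Expect lower oxygen permeance at similar strength, although pH is only the probable explanation.

1. Match your existing calcium in moles. Use 1.68 g anhydrous propionate per gram of anhydrous chloride, or 1.27 g per gram of dihydrate. If your dose is unsettled, take 1.9 mmol for 3.0 g pectin and 0.9 g CMC. That is 354 mg propionate or 334 mg acetate monohydrate. Larger amounts can cause cracks.
2. Dissolve the pectin in 50 mL water at 80 °C, then add plasticizer.
3. Dissolve any CMC in 25 mL water at 70 °C, and combine the solutions at 75 °C.
4. Feed in the salt, dissolved in 25 mL water, slowly and with vigorous mixing. Keep stirring at 75 °C for 30 minutes.
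5. Cool to room temperature and look for pH 4.4–5.0. A value near 3.5 means much of the pectin is still protonated.
6. Allow for up to twice your usual viscosity, spreading with a blade set to about 1.2 mm if necessary. Dry for 18 hours at 40 °C.
7. Measure replicate sheets beside equimolar chloride controls at your intended humidity. Multiply permeance by thickness so that a thicker sheet gets no unearned credit.

Let that last step decide, because findings vary among labs. The evidence concerns dry films plasticized with oleic acid, and glycerol or moisture weakens the barrier. Expect less benefit in mixtures already buffered near pH 5, and do not count on better carbon dioxide or water vapor barriers.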